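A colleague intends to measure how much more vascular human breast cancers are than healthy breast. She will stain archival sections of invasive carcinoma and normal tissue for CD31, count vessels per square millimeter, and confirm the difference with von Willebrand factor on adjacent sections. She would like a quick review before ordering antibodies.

Agreement between these two stains would give false comfort, because capillaries in normal lobules can be negative for both. Their endothelium is rich in CD36. Invasive carcinoma vessels show CD31 readily, so her design risks overstating the increase in cancer.

Findings vary among laboratories, and she should begin with a pilot:

1. Label a few sections of each tissue for CD31, CD36 and laminin, trying both her standard CD31 detection and a more sensitive version.
2. Choose fields that include lobule interiors, and disregard fat cells.
3. Accept a structure bearing only CD36 when it is wrapped in laminin and also has a lumen, a row of red cells or a connection to a CD31-positive vessel.
4. Compare the CD31 count with the count by either marker, treating each vessel and its pericytes as one.

A CD31 protocol that recovers almost every confirmed capillary can be used alone throughout. Failing that, she should start with either-marker counts and report the CD36-only, CD31-only and double-positive shares. My recommendation is to add CD36 and laminin to the order and hold the main run for the pilot.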